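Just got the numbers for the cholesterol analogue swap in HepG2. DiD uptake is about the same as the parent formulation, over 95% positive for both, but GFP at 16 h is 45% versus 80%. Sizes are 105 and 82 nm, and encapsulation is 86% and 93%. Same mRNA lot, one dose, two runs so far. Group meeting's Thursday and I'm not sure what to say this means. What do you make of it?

My best bet is that the analogue delivers less mRNA to the cytosol after uptake, most likely through poorer endosomal escape. However, you haven't yet shown equal uptake, because above 95% positive, DiD frequency hides even large differences in particles per cell.

Before Thursday, compare median DiD and GFP intensities in your existing files, correcting for each preparation's DiD brightness if you can. Lower DiD would suggest reduced uptake, perhaps from the larger size or altered ApoE binding. Less GFP at matched DiD points downstream, although DiD also counts surface-bound particles. The encapsulation gap means only about 8% less encapsulated RNA if you dosed by total, too little to explain this alone.

Also back-gate the DiD-positive, GFP-negative cells onto scatter, alongside untreated cells. LNP-damaged cells can carry particles, barely express and pass a fixable viability dye, mimicking poor escape. If they form a low forward scatter population, report its frequency, compare GFP in the main population, and confirm damage with propidium iodide and Annexin V on unfixed cells next run.

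Next, run five threefold doses matched on encapsulated RNA, reading at 6, 16 and 40 hours with cell counts to separate weaker delivery from slower delivery or loss of negative cells. If the gap persists, check RNA integrity and try size-matched particles, using a galectin-8 or galectin-9 assay if mechanism matters. Replacing only 25 to 50% of the cholesterol may recover activity.

At the meeting, I'd say: "In two runs at one dose, the analogue gave 45% GFP-positive cells versus 80%, although nearly all cells were particle-associated. We suspect a step after uptake, but the particles are also larger, and a dose response with a toxicity check is next."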